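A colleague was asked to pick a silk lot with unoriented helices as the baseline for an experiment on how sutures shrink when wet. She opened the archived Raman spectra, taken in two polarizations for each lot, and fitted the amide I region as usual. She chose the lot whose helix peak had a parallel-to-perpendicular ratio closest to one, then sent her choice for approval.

Hold the approval, because this baseline might contain well-aligned helices. Coexisting α and 3₁ forms can neutralize each other's amide I anisotropy, which would undermine the shrinkage comparison. To check that possibility, widen the joint fit to 1150–1750 cm⁻¹, leave relative intensities intact, and obtain (I∥ − I⊥)/(I∥ + I⊥), with uncertainties, at 1266, 1241 and 1416 cm⁻¹. The lot qualifies only if these are also securely near zero. Reject it if 1266 and 1416 cm⁻¹ are polarized. Polarization confined to 1241 cm⁻¹ settles nothing, as sheets scatter there too.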